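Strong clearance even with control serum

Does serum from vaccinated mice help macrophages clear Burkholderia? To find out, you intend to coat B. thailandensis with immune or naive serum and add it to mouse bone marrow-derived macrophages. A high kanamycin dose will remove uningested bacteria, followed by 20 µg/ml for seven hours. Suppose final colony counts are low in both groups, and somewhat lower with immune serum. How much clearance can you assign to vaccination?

The customary approach keeps a little antibiotic in every well and treats it as neutral, but here it lowers the very counts used to measure clearance. Although 20 µg/ml kanamycin kills little or nothing in medium, seven hours of it reduces recovery of two related Burkholderia species from these macrophages. The more sensitive one suffers more, opening a gap that is absent without the drug.

Why does this happen? Probably the macrophages take up kanamycin and expose the bacteria within. It may instead curb growth in the medium or on surfaces that adds to drug-free counts. You need not settle this, because under either explanation a difference found only with the drug is poor evidence of macrophage killing.

Infect for one hour at one bacterium per cell, then give 500 µg/ml kanamycin for two hours, after verifying that this clears your strain from medium. Rinse thoroughly and switch to antibiotic-free medium. Plate lysates at 3 and 10 hours after infection, with supernatants to monitor regrowth. Estimate the serum's benefit from each group's final-to-baseline ratio under those conditions.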